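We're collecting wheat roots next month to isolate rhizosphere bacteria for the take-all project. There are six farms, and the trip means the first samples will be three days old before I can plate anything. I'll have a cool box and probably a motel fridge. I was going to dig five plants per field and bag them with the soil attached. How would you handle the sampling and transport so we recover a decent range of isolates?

Your plan is sound, and three days chilled is fine. Dig the five plants along a zigzag, about 15 to 20 cm deep, cleaning tools and boots between farms. Include healthy plants within take-all patches and any long-term wheat fields, both good sources of antagonists.

Trim the shoots and bag each root ball separately, loosely closed, without added water. Hold them at 4 to 8 °C, with cardboard between bags and ice packs. Motel fridges can freeze samples, so take a thermometer.

Process the oldest first. Shake off loose soil, vortex the roots in sterile saline, and plate dilutions on tenth-strength TSA and King's B, both with cycloheximide. Heat an aliquot at 80 °C for ten minutes for Bacillus. Incubate at 20 to 25 °C and keep picking for two weeks to catch slow growers.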